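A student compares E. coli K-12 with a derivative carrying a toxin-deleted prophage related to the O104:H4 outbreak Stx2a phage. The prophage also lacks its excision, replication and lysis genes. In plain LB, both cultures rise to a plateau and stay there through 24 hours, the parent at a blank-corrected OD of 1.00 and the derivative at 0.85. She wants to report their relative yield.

**When does a lysogen's final OD misrepresent its growth?**
K-12 carrying the intact outbreak phage or a close relative can grow normally in LB, then fall to roughly 10-30% of the parent's final OD, apparently through spontaneous induction and lysis.

**Does that apply here?**
No. This prophage cannot excise, replicate or lyse its host, and the steady plateau shows that the endpoint represents the density reached.

**What should she report?**
She should divide the endpoints as usual. The derivative's OD yield is 0.85/1.00, or 85% of the parent's.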